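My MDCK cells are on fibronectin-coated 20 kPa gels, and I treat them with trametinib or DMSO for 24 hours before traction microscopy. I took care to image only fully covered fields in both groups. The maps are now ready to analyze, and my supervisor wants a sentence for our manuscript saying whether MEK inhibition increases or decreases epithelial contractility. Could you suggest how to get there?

Your maps were recorded after closure, when control kidney cells may exert only about a third of the traction they had at 80% coverage. MEK-inhibited cells can stay at an intermediate level in both states. They would then exceed DMSO in your images, yet fall below it in open sheets. Evidence for this is thin, so check it on your gels.

1. Repeat with DMSO and trametinib at both 80% and full closure, all in parallel. Pilot the seeding to offset slower growth while keeping culture time and exposure equal. Keep nearly sealed fields separate.
2. Use two or three gels per condition in at least three independent experiments. Average root mean square traction over cell-covered area by gel, then experiment.
3. Find E = ln(T_trametinib / T_DMSO) for each state, and estimate E_closed − E_open with its confidence interval.
4. Graph absolute traction against coverage and density.

If DMSO falls while trametinib stays flat, with a tight interval and above noise, write that inhibited cells lack the decline at confluence. Your present maps support a statement about traction in closed monolayers only.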